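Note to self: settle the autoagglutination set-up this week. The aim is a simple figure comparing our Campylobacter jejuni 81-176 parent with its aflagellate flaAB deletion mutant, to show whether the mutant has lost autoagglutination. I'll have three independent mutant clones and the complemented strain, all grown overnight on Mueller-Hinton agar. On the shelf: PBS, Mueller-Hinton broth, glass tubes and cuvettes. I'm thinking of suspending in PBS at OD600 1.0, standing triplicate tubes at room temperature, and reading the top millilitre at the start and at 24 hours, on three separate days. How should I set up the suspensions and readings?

The settling assay depends on cells clumping into particles that sink much faster than single bacteria, leaving the upper liquid clear. In Campylobacter that clumping depends strongly on the flagellar filament and its glycans. Plate-grown 81-176 in PBS at about OD600 1.0 is the conventional setting for the assay, so you are not carrying it into an unfamiliar organism or medium.

Could the mutant sink simply because it cannot swim, and so appear to agglutinate? Single cells this small should settle only a few millimetres in a day, which would remove a limited share of the cells from the top millilitre of a narrow tube. Aggregates fall much faster. Loss of motility might lower the mutant's reading somewhat, but it is unlikely to mimic the clearing expected of the parent.

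Could growth or death distort a 24-hour reading? C. jejuni does not grow at room temperature, and PBS supplies no nutrients. Viability will decline in air, but turbidity and clumping do not require the cells to remain culturable. Broth would add ingredients without solving any problem, and a time course would mainly help with subtle differences in rate, whereas you are asking about loss of the phenotype.

Phase variation in flagellar or other surface genes could mislead you with a single isolate. Three independent clones and the complemented strain already address that, and three separate days cover variation between harvests. Nothing here calls for a pilot or another control.

Go ahead with the set-up you describe. Suspend each strain evenly in PBS, adjust to OD600 1.0, and take the starting reading from the freshly mixed suspension as you dispense 2 mL into each of three matching glass tubes. Leave them undisturbed at room temperature for 24 hours, then gently transfer the top millilitre to a cuvette and read against PBS. Plot the percentage of starting OD remaining, with each day's triplicate mean as one point. A mutant that has lost autoagglutination will stay turbid while the parent and complemented strain clear.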